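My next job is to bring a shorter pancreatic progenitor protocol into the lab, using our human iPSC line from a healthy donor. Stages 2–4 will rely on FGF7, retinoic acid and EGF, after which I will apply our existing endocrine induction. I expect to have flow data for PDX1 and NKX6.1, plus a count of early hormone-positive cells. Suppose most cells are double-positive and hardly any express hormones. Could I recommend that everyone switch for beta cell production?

I could not recommend it on those counts. This recipe has no BMP inhibitor, and in at least one such protocol, abundant double-positive progenitors express intestinal CDX2 and give very few beta-like cells. Scarce early endocrine cells would not reassure me, since a productive protocol can make more of them.

I will co-stain PDX1, NKX6.1 and CDX2 at the end of stage 4, with definitive endoderm as my negative control. I need triple-positive cells divided by all PDX1+/NKX6.1+ cells, because total CDX2 includes NKX6.1-negative cells that productive cultures can also contain. There is no established cutoff, so I will score NEUROD1 and NKX2.2 in a sister well after three days of induction and let another finish.

If co-expression is high and induction poor, I will add 50 ng/mL Noggin throughout stages 2–4, running the original alongside because responses vary by line and protocol. If induction is poor despite low co-expression, I will examine our induction recipe first. I will recommend switching only to a version whose C-peptide+/NKX6.1+ yield meets our needs.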